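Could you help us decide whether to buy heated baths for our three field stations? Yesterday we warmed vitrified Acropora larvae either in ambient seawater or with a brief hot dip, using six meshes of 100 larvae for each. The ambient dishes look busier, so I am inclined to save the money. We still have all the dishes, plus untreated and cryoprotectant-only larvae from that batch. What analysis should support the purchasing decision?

Choosing the busier dishes could mean choosing the treatment that breaks more larvae. After vitrification, one larva can apparently become several small bodies that look and swim normally. The resulting inflation can be two- or threefold, enough to reverse your ranking.

1. Film every dish at 24 hours. Score only forward swimmers shaped like controls.
2. Before comparing counts, take calibrated photographs of about 100 swimmers per treatment, drawn without bias across meshes, and about 100 from each control.
3. Obtain the long semi-axis b and short semi-axis c from fitted ellipses, and calculate V = (4/3)πb²c.
4. Plot the volumes. A large drop relative to untreated larvae, absent with cryoprotectant alone, points to breakage.
5. Tabulate swimmers per larva loaded beside the median volume ratio for each treatment.

If both treatments match control sizes, compare their counts. Otherwise, treat those counts as upper bounds, and also multiply each yield by mean swimmer volume over mean control volume. That estimate of tissue recovery is unvalidated, and evidence on breakage is slim, so confirm that your replicate meshes agree before deciding.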